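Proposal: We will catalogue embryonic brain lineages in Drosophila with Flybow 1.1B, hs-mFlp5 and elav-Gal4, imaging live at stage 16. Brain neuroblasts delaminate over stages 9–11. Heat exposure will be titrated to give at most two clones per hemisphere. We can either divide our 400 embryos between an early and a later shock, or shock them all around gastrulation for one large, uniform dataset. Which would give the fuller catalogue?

Review: Tangled, overlapping clones would be the usual objection, but the titration takes care of that. My concern is that one brief treatment is being asked to reach precursors that appear over several hours.

If cells can be marked only after entering a particular state, a pulse favours those that enter it soon afterwards. Enlarging the sample mostly supplies more of the same favourites. Here the pulse is the heat shock, and the state may be that of a delaminated neuroblast. The uniform dataset could therefore be rich in early lineages and poor in late ones, leaving gaps in the catalogue.

For the brain this is a suspicion, borrowed from the ventral nerve cord. There, Flybow appears to recombine in neuroblasts once they delaminate, often after their first division, rather than in the neuroectoderm. About a fifth of cord lineages need a later shock to turn up in useful numbers.

I would divide the embryos. Collect eggs for one hour at 25°C, and shock one cohort at stages 5–8 and the other at stage 11, starting with 28 minutes at 37°C. Tally clone types by cohort, since a similar bias should show up as types found mainly in the second. If one stays scarce, move the shock toward its delamination. Describe early lineages from the first cohort, and allow that even those clones may lack their first-born neurons.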